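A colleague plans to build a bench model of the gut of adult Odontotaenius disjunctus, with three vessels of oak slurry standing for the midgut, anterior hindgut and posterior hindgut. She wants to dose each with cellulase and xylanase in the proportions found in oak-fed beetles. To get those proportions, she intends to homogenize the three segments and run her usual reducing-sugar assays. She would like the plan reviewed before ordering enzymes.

The vessels represent the gut's interior, so their doses should come from luminal contents. In these beetles, collected midgut contents have only about a fifth of the whole segment's activity, and the hindgut shows no comparable drop. Her plan would give the midgut vessel about five times the dose its contents support. It would also make that vessel the richest, although the hindgut contents together have roughly twice the midgut's activity. That advantage is firm for xylanase and more tentative for cellulase.

I recommend this preparation instead.

1. Weigh two beetles for each replicate and dissect out the three regions.
2. Open each pair of segments lengthwise in 100 µL of HEPES, at pH 8.4 for midgut, 7.2 for anterior hindgut and 6.8 for posterior hindgut. Cut the midgut's peritrophic membrane too.
3. Gather the contents with all their wood, which accounts for about half the anterior hindgut's luminal activity. Process the walls in separate tubes.
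4. Sonicate, spin at 20,000 × g for 10 minutes at 4°C, and save the supernatant.
5. Wash the pellet three times with 100 µL of protease inhibitor solution, extract it in 100 µL of CelLytic B for 10 minutes on ice, and spin briefly.
6. Incubate 30 µL of each extract with 200 µL of 2% microcrystalline cellulose or 0.025% corn xylan for 1 hour at 37°C, at the regional pH. Measure reducing sugars.
7. Add the supernatant and pellet activities and express the total per gram of beetle.

The midgut wall's enzymes might work only at the epithelium, but gentle collection might also leave behind some that normally meet wood. Omitting them is therefore an assumption of her model. She should state it, tabulate the wall activities separately, and dose the vessels from the contents.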